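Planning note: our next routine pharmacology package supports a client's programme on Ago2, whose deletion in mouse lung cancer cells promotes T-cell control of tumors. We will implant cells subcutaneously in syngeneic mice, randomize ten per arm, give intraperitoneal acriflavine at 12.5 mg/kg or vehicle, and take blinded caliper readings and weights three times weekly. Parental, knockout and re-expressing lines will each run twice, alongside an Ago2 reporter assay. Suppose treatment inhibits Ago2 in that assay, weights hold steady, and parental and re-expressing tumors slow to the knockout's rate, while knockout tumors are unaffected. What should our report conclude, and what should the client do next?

Acriflavine is far from selective. It intercalates into nucleic acids and inhibits HIF-1, and either action could slow a tumor without involving Ago2. But I would expect independent cytotoxic or antiangiogenic activity to slow the knockout tumors too. Here the response disappears with Ago2 and returns on re-expression, which also makes a quirk of the knockout clone an unlikely explanation.

Could the knockouts simply be too slow to reveal any further effect? That would worry me if they barely established, but provided they grow measurably, there is room for further slowing or regression. An unrelated toxicity would also have to bring both Ago2-positive lines to the knockout's rate by coincidence. Steady weights argue against general sickness, and a drug effect on host tissues alone should not track tumor genotype. Acriflavine's color and fluorescence could disturb an optical reporter, but cannot explain blinded caliper readings from two randomized runs.

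I am therefore fairly confident in the genetic result. The remaining risk lies in overstating it. We will not have shown direct binding in tumors or selectivity at other doses, and stable weight is only a coarse measure of tolerability. Nor will we have tested whether the drug acts through T cells, although the deletion phenotype makes that the natural expectation.

I will run the package as planned. If the results fall as supposed, our report should conclude that acriflavine at 12.5 mg/kg slows these tumors in a manner dependent on tumor-cell Ago2, consistent with on-target inhibition and without weight loss. The client should advance the programme, next comparing drug and vehicle in parental tumors with CD8 depletion or an isotype control, to learn whether inhibition recruits the same immune control as deletion.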